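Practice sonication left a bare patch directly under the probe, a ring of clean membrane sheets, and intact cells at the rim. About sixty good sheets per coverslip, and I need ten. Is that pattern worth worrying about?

No, that's the normal pattern. The force falls off with distance from the probe, so the centre is stripped, the rim is untouched and the ring between is unroofed. Sixty good sheets is plenty, so note the probe height, power, pulse length and buffer volume, and carry on.

For the real samples, pick your ten from the same part of the ring in every condition, and tell whoever mounts them where it lies so they don't take the bare centre.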